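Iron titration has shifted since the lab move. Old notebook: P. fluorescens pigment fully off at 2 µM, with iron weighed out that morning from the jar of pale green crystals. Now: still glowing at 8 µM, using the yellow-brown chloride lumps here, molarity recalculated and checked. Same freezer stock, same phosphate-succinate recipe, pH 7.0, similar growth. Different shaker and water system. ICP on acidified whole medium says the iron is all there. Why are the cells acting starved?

My best bet is that the iron is present but unavailable. The pale green crystals were almost certainly ferrous sulfate, while the yellow-brown lumps are ferric chloride. Ferric iron rapidly forms poorly soluble hydroxides and phosphates at pH 7, and also hydrolyzes in unacidified stocks as they age. Fresh ferrous iron oxidizes too, but starts out more accessible. Acidifying for ICP redissolves the precipitates, so it counts iron that the cells need pyoverdine to reach.

Go back to ferrous sulfate heptahydrate. Make a 10 mM stock that morning (27.8 mg in 10 mL of 10 mM HCl), filter it, and dilute into cooled medium just before inoculating. Compare it with your current stock and fresh ferric chloride in 0.1 M HCl at 0, 0.5, 1, 2, 4 and 8 µM, reading fluorescence per OD. Use a washed inoculum so that no pigment carries over.

If both fresh stocks work, your stock had aged. If only ferrous works, the salt is responsible. Ferric citrate is a more stable alternative, although you would need to establish its own cutoff.

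If neither restores the old result, repeat with bottled ultrapure water, since contaminating metals such as zinc can stimulate pyoverdine production. Then try gentler shaking, because greater aeration can raise iron demand.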